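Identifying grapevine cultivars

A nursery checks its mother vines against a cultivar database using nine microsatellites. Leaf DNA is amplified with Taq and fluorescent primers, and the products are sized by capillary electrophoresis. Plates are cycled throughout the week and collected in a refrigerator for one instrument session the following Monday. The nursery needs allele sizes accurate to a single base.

Stop each reaction as soon as cycling ends. Freeze it at −20°C, mix it with three volumes of formamide, or add EDTA to about 3 mM. The EDTA has to bind up the magnesium, so 1 mM is too little.

Refrigeration falls short because Taq remains active. Having added the usual untemplated A to give the allele peak, N, it can add a second base to give N+1. At a susceptible marker, five cold days can bring N+1 to roughly a quarter of the height of N. A few days on the bench can convert the whole peak, so that a correctly labeled vine fails to match its cultivar.

Extra polymerase, long final extensions and primer tails that encourage adenylation can all worsen the shift. Use only enough to remove the untailed N−1 peak.

The evidence is narrow, and some assays are unaffected. To check yours, run one aliquot immediately, then compare stopped and untreated aliquots after a week. Calculate H(N+1)/[H(N) + H(N+1)] for each marker, where H is peak height. An increase confined to untreated aliquots points to continuing enzyme activity.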